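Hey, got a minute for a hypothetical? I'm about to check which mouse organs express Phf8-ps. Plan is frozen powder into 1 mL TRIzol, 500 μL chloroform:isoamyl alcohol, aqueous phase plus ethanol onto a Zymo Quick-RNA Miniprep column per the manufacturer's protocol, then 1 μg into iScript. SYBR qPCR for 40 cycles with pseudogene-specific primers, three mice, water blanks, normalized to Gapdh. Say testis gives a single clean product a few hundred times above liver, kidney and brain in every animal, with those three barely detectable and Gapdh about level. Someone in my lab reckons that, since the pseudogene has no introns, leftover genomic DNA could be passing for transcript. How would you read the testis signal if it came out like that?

Genomic DNA is a fair concern because an intronless locus gives the same amplicon as its cDNA, and neither a clean melt curve nor a water blank distinguishes them. The question is whether it could produce this tissue pattern.

All four organs carry the locus and undergo the same extraction. TRIzol partitioning removes most DNA, and the kit's DNase step, if included, removes more. The barely detectable liver, kidney and brain signals therefore put an approximate ceiling on the usual carry-over. To explain the result, testis would need a few hundred times more residual DNA per microgram of RNA, about eight cycles' worth, in every mouse. Differences in cellularity or interphase pickup might plausibly give severalfold, but hardly that much so consistently. Level Gapdh also argues against poor input or inhibition in the other organs.

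The testis signal is best read as real Phf8-ps transcript, strongly enriched in testis among the organs tested. A testis reaction without reverse transcriptase would document this cheaply and should be negative or many cycles later. Residual DNA could well explain the faint signals elsewhere, so those should be reported as at or near background, with the fold difference treated as approximate.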